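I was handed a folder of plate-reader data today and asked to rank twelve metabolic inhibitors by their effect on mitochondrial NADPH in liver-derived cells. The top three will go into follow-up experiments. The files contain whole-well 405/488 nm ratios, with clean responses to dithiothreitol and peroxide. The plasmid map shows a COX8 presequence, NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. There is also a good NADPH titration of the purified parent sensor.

A quick ranking could order these compounds by their cytosolic effects and label them mitochondrial. With that 45-residue linker, the sensor can stay in the cytosol despite its presequence, and nothing in this folder shows where it is.

I'll image it against a mitochondrial marker and order a 30-residue Gly/Ser/Ala version with the same COX8 presequence. That length reaches mitochondria and keeps the NADPH response, whereas a stronger presequence is an untested fix. The evidence is qualitative and covers only two linkers, so I'll compare them directly. If the original is diffuse, these plates need repeating.

For the repeat, I want a localized sensor whose purified dimer responds to NADPH and whose cellular signal follows a change in NADPH supply. I also need a same-linker control with all four NTRC active-site cysteines changed to serines, because the dithiothreitol and peroxide responses don't prove sensing. I'll calibrate by full reduction and oxidation in mitochondria and include time-matched untreated wells for drift. Then I can choose three compounds.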